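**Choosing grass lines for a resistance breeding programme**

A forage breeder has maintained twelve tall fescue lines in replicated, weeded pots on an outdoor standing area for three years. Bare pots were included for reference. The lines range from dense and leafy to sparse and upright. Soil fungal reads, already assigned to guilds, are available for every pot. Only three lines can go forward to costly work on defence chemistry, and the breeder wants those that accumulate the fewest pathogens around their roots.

The usual approach is to rank lines by their summed plant pathogen share and advance the lowest three. Its flaw is that the sum includes parasites of every plant in the pot. Different canopies may shelter different amounts of moss, which remains after weeding, and one moss parasite could then determine the shortlist. Even a fungus absent from bare pots need not live on fescue, since those pots offer different light, moisture and neighbours.

Establish what the ranking measures before using it. The third and fourth steps have the greatest bearing on the choice.

1. Estimate moss, liverwort and weed cover in all pots, bare ones included. Use photographs and records if the pots have been emptied.

2. Resolve the guild into genera and sequence variants. For each contrast between lines, divide a taxon's difference in mean relative abundance by the guild's difference. Values near one mark a taxon that accounts for almost the whole gap. Test individual genera using negative binomial models with false discovery rate correction.

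3. Confirm the names of the main contributors and consult published host ranges. Distinguish likely grass pathogens, such as Pyrenophora, from generalists and from specialists on other plants, such as Eocronartium on mosses.

4. Repeat the models and ranking without the dominant taxon, and without specialists on other hosts. Present the effect sizes side by side. Recalculate any diversity criterion too, since evenness rises when a dominant fungus declines.

5. Select on differences among plausible fescue pathogens, retaining a dominant taxon if it is one of them. An advantage that rests on a moss specialist gives no clear reason to investigate that line's defences.

6. Examine or sequence moss and fescue separately, and relate the suspect's abundance to moss cover.

Support for the moss explanation is limited and lacks direct confirmation of infection. The breeder's own taxon table and tissue checks must therefore settle whether it applies.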